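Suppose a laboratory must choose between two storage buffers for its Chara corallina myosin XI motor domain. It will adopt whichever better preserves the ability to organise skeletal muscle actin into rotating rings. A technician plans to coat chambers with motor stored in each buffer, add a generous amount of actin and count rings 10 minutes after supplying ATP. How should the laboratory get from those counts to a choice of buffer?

**1. Why does the usual approach of supplying abundant actin and reading few rings as poor motor performance fall short?**

Abundant actin itself suppresses rings. Near 15 filaments/µm², they become stable in about 10 minutes. At around 45 filaments/µm² they are fewer and need some 20 minutes, and at around 75 the surface mainly carries streams, with isolated rings after half an hour or so. Both buffers could therefore appear to ruin the motor, or the better one could lose because its chamber held more actin.

**2. How should the technician obtain counts that can be compared?**

Start with fresh motor and dilute actin, and find the myosin loading beyond which single filaments curve no further. This depends on the preparation, but is about 0.54 µM at a chamber depth of 0.24 mm. Use that loading for both stored samples.

Introduce 2.4 µM filamentous actin spiked with labelled filaments, perfusing all chambers alike. Exclude methylcellulose, which makes rings unstable from 0.5% upwards. Bind and wash in the absence of ATP, and check that labelled count/(area × labelled fraction) comes to about 15 filaments/µm² in each chamber.

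Add ATP and record for 15–20 minutes with minimal light. After 10 minutes, count rings in several fields. Accept those that remain in one place and circle in the same sense as single filaments, because the earliest rings sometimes disappear.

**3. If one sample gives persistent streams and hardly any rings, should its buffer be rejected?**

That result alone does not justify rejection. Lasting streams call for a lower actin density, so the technician should repeat both samples with less actin, keeping their densities matched and high enough for filaments to interact. The laboratory should then adopt the buffer whose motor gives more stable rings at the same moderate density.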